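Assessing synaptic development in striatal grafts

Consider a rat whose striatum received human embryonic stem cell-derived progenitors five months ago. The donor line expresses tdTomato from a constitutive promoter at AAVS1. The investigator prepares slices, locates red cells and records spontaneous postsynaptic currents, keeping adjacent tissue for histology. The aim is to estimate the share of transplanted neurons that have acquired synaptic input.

Red cells represent the graft only if visibility is unrelated to the property being measured. Transgenes can shut down during neuronal differentiation, even at a safe harbor. Where this accompanies maturation, selecting bright cells favors immature ones and makes the graft seem poorly connected. Support for this bias is limited and qualitative, and its size must be established in each preparation.

Begin by verifying that almost all donor cells fluoresce before surgery, and follow a sister culture for loss of signal.

The central step is an independent census. Stain sections for STEM121 and MAP2, with SOX2 and DCX to identify immature cells. Select human neurons without viewing tdTomato, then classify each as bright, dim or negative. Calculate the targetable fraction, f, per animal. Score native fluorescence against a threshold calibrated in live slices, because antibody amplification inflates f. Compare mature with immature cells, at several graft ages if available. Poorer visibility among mature cells signals biased sampling.

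During recording, sample dim cells as well as bright ones, add a dye of another color, and log brightness and position relative to the graft core. Confirm human and neuronal identity afterward. Patching nonfluorescent cells, with the same confirmation, tests the bias directly.

If v and u are the proportions with input among visible and invisible neurons, the graft-wide proportion is

p = f × v + (1 − f) × u.

When u is unknown, set it to zero and then one to obtain bounds. Hypothetical values of f = 0.6 and v = 0.3 permit anything from 18% to 58%, before sampling error. The interval closes as f approaches one.

Attribute fluorescence-guided results to reporter-positive cells, and state that more mature, connected neurons may have been excluded. Human neurons develop slowly, so reporter loss does not itself demonstrate maturity. Nor do spontaneous currents separate host synapses from those made within the graft.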